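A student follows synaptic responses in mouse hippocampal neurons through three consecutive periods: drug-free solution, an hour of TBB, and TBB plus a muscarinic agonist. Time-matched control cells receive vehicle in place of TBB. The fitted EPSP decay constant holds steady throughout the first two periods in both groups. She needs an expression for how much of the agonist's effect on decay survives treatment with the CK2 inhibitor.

Divide each cell's decay constant in agonist by its value just before agonist, and compare those ratios between groups. The justification follows from how the three readings arise.

Let the drug-free constant be τ. Pretreatment multiplies it by b, and the agonist multiplies it again by a. The readings are τ, bτ and abτ, so dividing the third by the second gives a and discards b.

Discarding b is dangerous when it is well above 1. TBB can prolong EPSPs unaided, even with SK channels blocked, leaving so little room that a approaches 1 although the agonist still suppresses SK current. In that case, CK2 dependence must be tested on apamin-sensitive current itself.

Here the first two readings agree, so b is about 1 and the ratio hides no shift. Using group means, the surviving fraction is (a_TBB − 1)/(a_vehicle − 1), provided the controls respond clearly. She can report it with a confidence interval.

Findings with TBB vary among laboratories, so check b in your own preparation before borrowing this expression.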